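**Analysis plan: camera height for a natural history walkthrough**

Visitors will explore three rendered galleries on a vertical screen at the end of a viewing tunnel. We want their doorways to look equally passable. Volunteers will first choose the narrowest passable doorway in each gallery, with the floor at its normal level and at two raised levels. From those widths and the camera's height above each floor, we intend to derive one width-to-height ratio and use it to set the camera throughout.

The galleries and floor levels both vary behind a viewing tunnel. In such displays, perceived eye level can depart from the vanishing point differently in each scene, and it rises with the floor. Equal camera clearances therefore need not give equal experienced eye heights.

After choosing widths, each volunteer will stay in position and align a thin horizontal line with apparent eye level, with doorways fixed at 90 cm. We will average eight settings per gallery and floor, half begun at the top and half at the bottom, in random order, with blank-screen trials to show unrelated bias.

Subjective eye height will be hD/d, where h is the mean's screen height above that condition's doorway base, D is simulated doorway distance and d is viewing distance. We will report width over both subjective and geometric height, with within-person contrasts and confidence intervals.

Subjective height may not govern these judgments, so it will guide tuning only if its ratio is clearly more stable. If both drift, we will examine other size cues and tune each gallery separately against passability judgments.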